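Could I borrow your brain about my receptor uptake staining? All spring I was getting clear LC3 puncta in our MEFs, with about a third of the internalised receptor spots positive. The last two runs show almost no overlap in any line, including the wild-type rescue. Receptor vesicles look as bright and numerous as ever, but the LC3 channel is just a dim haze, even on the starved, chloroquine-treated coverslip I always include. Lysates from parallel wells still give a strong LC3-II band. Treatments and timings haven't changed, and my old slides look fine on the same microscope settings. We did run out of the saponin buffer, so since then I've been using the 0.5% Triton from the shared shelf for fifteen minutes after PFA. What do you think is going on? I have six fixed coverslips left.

The Triton is almost certainly the culprit. Fifteen minutes at 0.5% can extract lipid-anchored LC3-II even after PFA, while the crosslinked receptor stays put. Your blank chloroquine control and strong western band fit a staining loss, so those two runs tell you nothing about overlap.

If the six coverslips have not seen Triton, I would test two, ideally chloroquine-treated or wild-type rescue, and keep four in PBS at 4°C:

1. Stain one with your spring recipe, or fresh 0.05 to 0.1% saponin and 1% BSA in PBS. Keep saponin in the block, antibodies and washes, because its effect is reversible.
2. Treat the other with methanol at -20°C for ten minutes, then rehydrate and stain. This usually shows LC3 well and is your fallback if saponin is unavailable, though it can damage some receptor epitopes and fluorescent proteins.

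If puncta return, finish the rest with saponin so they remain comparable with your spring data. If both stay hazy, try fresh LC3 primary and secondary antibodies, then fresh PFA on new cells.

If all six have already been in Triton, restaining will not bring the LC3 back. Use them for receptor uptake counts and plate new cells. Saponin powder keeps well, so a small bottle of your own will stop this happening again.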